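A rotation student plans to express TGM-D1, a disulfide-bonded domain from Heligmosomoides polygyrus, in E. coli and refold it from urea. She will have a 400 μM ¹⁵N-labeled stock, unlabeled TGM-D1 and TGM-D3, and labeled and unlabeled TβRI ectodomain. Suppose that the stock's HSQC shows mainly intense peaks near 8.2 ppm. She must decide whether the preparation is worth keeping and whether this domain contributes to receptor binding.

Question 1. What should she do before declaring the domain unfolded?

She should record it again, dilute and in CHAPS. For 500 μL at 20 μM, she needs 25 μL of stock. She steps CHAPS up to 10 mM, which takes 25 μL of a 200 mM solution within that final volume, and allows a long acquisition. Under these conditions TGM-D1 shows many dispersed peaks and roughly the expected count, with a few strong random-coil peaks remaining. She makes both changes because their separate effects are unresolved. The first spectrum probably misleads because aggregates tumble slowly and show only flexible segments, although CHAPS could instead be stabilizing a fragile fold. If her peaks stay clustered, she turns to disulfides, refolding and boundaries.

Question 2. Can she settle binding by adding receptor to that tube?

No. Labeled TGM-D1 in CHAPS shows no significant perturbations with TβRI, yet unlabeled TGM-D1 without CHAPS weakens or erases most backbone peaks of labeled TβRI. Interference by detergent is only a possible reason. She should record ¹⁵N-TβRI alone without detergent, add 1.2 equivalents of unlabeled domain, such as 60 μM for 50 μM receptor, and compare intensities as well as shifts. She repeats this with TGM-D3, which leaves the receptor unperturbed.

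Lost peaks could also reflect nonspecific sticking, and calorimetry and surface plasmon resonance detect no binding by isolated TGM-D1 even without CHAPS. To show a contribution, she should compare D1-D2 with D2. The joined construct binds more than ten times as tightly, though that alone does not prove direct contact.

Question 3. What must she check before relying on the fold in plain buffer?

She splits a 20 μM sample, adds 10 mM CHAPS to one half, and records both with the same long acquisition. If dispersion appears only with CHAPS, she keeps the preparation and does her structural work in CHAPS.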